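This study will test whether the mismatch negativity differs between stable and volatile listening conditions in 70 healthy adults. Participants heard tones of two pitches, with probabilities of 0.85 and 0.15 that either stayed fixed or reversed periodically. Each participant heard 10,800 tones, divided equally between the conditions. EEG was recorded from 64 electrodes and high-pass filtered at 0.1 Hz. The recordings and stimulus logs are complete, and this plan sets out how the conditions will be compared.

The usual approach admits only tones with five identical predecessors, and its weakness is the number of trials it discards. In a lightly filtered recording of about 1,800 tones, it leaves 50–60 per tone type and condition. That shows the overall mismatch but can miss the smaller difference between conditions, so a minimum of two is preferable there.

Our participants each heard 10,800 tones, so the same rule should leave at least 300 or so trials per cell before rejection. Measurement error will be about 40% of that in the shorter recording. Trials are plentiful, and we will use the conventional five.

1. We will label a pitch change as a deviant when at least five identical tones precede it, in both conditions.
2. We will take the sixth tone of each run as a standard, giving both tone types the same minimum history.
3. We will extract epochs from −100 to 400 ms, subtract the prestimulus baseline, reject artefacts, and report the surviving counts in all four cells.
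4. We will average amplitudes at Fz, FCz and Cz from 150 to 220 ms, with these choices fixed before any comparison.
5. We will calculate each participant's deviant-minus-standard response in each condition, then subtract volatile from stable. This score has standard error σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), where σ is single-trial noise and each n is a cell count. With 300 trials per cell, that is about 0.12σ.
6. We will test the scores against zero with a two-sided, one-sample t test, reporting the mean and its 95% confidence interval.
7. We will repeat the comparison with preceding run lengths matched across conditions, to check whether local repetition accounts for any difference.

The overall mismatch will be reported separately. If the condition difference is not significant, we will use its own confidence interval to judge which effect sizes remain plausible.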